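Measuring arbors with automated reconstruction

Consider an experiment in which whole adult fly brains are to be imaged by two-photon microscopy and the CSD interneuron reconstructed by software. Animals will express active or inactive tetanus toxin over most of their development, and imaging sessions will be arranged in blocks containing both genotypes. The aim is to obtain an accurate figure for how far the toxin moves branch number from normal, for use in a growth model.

Automation makes scoring consistent, and blocking removes variation between sessions. Neither shows whether the reference animals are normal. Within each block, the measured difference equals the active line's departure from normal minus the control's departure. When those departures have the same sign, the effect is underestimated, however good the microscope.

The point has practical relevance here because sustained expression of inactive toxin can produce a slight change in CSD branching. The observation is tentative, its cause is unsettled, and it provides no number that could serve as a correction.

The baseline should therefore be measured. Include in every block animals with the same driver and reporter but neither toxin, reared alongside the others. Apply identical imaging and tracing settings, make any manual edits blind, and extract dendritic and terminal branch points separately. Estimate all three differences between genotypes with confidence intervals, including block in the analysis. Should the inactive group differ from the reporter-only group, check reporter brightness, a backcrossed stock and an unrelated transgene before assigning a cause.

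Give the model the difference between active-toxin and reporter-only animals, and report the comparison with inactive toxin beside it.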